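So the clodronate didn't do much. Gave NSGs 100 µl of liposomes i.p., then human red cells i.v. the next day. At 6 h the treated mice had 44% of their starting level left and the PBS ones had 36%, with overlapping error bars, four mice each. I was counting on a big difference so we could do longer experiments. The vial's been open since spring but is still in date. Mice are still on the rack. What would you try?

My bet is incomplete depletion, since 100 µl i.p. with a day's wait can leave plenty of liver and spleen macrophages. I'd give 100 µl of the usual 5 mg/ml suspension i.v. three days before transfusion, then 50 µl the day before and every three to four days afterwards. NSGs can tolerate clodronate poorly, so pilot it and weigh daily.

First, use the mice you have. Take two per group now, before macrophages return over one to two weeks, and stain spleen and liver sections for F4/80. Good depletion should remove around 90% of red pulp macrophages and Kupffer cells. Compare raw human cell frequencies too. Cells start leaving the circulation within minutes, so normalising to the first bleed could hide an early benefit.

If the macrophages are still there, try i.v. dosing in the remaining mice. Liposomes settle, so bring the vial to room temperature and invert gently before loading each syringe. If that fails too, suspect the vial. Being open since spring matters less than storage, but replace it now if it may have frozen or been contaminated.

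If the macrophages are gone, the likely culprits are neutrophils and C3, which NSGs still have. Cobra venom factor alongside clodronate would be my fallback, then anti-Ly6G, with protocol approval. Repeated transfusions can also maintain levels for longer experiments.

Next time, match cell doses and body weights, and sample at 2 minutes and 1, 6, 24 and 48 hours, as the groups may separate later. To capture early loss, mix in 20 µl of washed fluorescent mouse red cells and divide the human-to-tracer ratio in blood by the injected ratio.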